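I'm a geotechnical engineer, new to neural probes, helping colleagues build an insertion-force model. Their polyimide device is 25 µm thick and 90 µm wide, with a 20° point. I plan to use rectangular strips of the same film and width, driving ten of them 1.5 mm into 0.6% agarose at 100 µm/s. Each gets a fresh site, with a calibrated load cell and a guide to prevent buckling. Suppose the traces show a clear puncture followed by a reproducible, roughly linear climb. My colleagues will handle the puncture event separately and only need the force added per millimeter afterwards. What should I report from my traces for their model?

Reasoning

The tempting reading is that of a driven pile, with constant tip resistance plus shaft friction proportional to embedded length. The strip's perimeter is 0.23 mm, so dividing the slope by that would give an interface shear stress. Fresh sites and a calibrated cell remove the obvious artifacts, and rubbing in the guide should mostly add an offset.

But where does the gel go as the strip advances? A 20° point tends to open a cut and push material sideways, leaving it pressing against the shank. A square end may compress gel ahead of itself, carry a plug or tear a rougher channel. A growing plug would add tip resistance with depth, while a different channel would change contact along the entire shaft. Either could give a reproducible straight line. Removing the puncture peak therefore does not remove the tip's influence, because every length of shank slides through the path that the tip made. Results on how much tip shape changes the slope differ between labs, and both shapes are equally thin and might cut similar slits, so I cannot be sure the difference is large, but ten identical rectangles cannot test it.

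The number then passes into a model presumably meant for brain. Agarose of this concentration roughly mimics some bulk mechanics, but it is a brittle gel whose grip on polyimide need not match that of living tissue, where the climb could be much weaker.

I would report the mean slope in millinewtons per millimeter, with its spread, fitted depth range and speed, explicitly as the total force gradient for square-ended strips in 0.6% agarose. I would not supply it as the device's friction coefficient or a brain value. Before it enters the model, I would repeat the insertions in the same gel with strips cut to the 20° point, and hand over that slope as the device's agarose value.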